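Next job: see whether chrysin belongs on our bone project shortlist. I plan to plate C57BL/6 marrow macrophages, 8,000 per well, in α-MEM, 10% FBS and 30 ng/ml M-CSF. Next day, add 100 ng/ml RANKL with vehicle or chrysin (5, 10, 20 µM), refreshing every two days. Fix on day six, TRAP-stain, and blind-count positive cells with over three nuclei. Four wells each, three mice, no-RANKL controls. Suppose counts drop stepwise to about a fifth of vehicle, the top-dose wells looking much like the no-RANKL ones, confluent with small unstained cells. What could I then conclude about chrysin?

The first thing to ask of any falling osteoclast count is whether the compound simply removed the precursors. Flavonoids can be toxic or slow proliferation at tens of micromolar, and because fusion depends on cell density, a thinned culture can look like blocked differentiation. To explain an 80% drop, though, the loss would have to be substantial, and you would expect sparse wells, debris and probably scattered TRAP-positive survivors. Your top-dose wells are instead confluent after five days of exposure and resemble the no-RANKL controls. Confluence could hide modest growth slowing, but there are plainly enough cells in contact to fuse, so killing is an unlikely explanation.

I would also consider whether chrysin merely hides osteoclasts by interfering with the TRAP stain. It is removed with the medium before fixation and staining, and a staining failure would leave large, pale, multinucleated cells. Yours are small, so the morphology supports the counts. Their lack of staining also argues against a pure fusion defect, which should leave many TRAP-positive mononuclear cells.

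You could therefore conclude that chrysin dose-dependently inhibits RANKL-induced osteoclast formation from mouse marrow macrophages, by about 80% at 20 µM, without gross cell loss. The appearance suggests that it acts before the cells become TRAP-positive, although it does not identify a target or establish bone protection in an animal. That is enough to put it on the shortlist. Total nuclear counts from your existing wells would put a number on the preserved cell density, and the natural next steps are a resorption assay and measurement of Nfatc1 and Ctsk expression.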